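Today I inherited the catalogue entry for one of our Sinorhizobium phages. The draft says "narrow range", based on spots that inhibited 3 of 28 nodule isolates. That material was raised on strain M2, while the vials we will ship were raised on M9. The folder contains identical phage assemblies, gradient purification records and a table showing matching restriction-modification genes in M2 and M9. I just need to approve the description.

Can I sign for vials nobody has spotted? The M9 material might inhibit three isolates, or fifteen, or twenty. Whichever strain last made a phage can alter its apparent breadth that much, even with everything in this folder in order. None of these documents measures methylation, which is a plausible, though unconfirmed, reason for such shifts.

I'll relabel the existing figure "3 of 28 when raised on M2". Tomorrow I'll match the titres and spot both preparations across the collection, three replicates each. M9 gets its own entry, described as inhibition until dilutions show plaques.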